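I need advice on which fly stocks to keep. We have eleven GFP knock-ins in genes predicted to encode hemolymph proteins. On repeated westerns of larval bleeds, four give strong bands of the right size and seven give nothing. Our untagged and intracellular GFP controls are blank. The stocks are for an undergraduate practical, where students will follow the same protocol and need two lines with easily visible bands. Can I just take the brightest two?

Yes, expand the two brightest lines. Empty lanes become a problem when they are used to judge whether predicted proteins really circulate, because many true ones escape detection. That question calls for measuring the miss rate with established hemolymph proteins carrying comparable tags. You are choosing material for a class, however, and visibility under this protocol is exactly the property you tested. A blank line is unsuitable whatever the reason. Keep both control stocks for the students, and use the same antibody, loading and exposure on the day.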